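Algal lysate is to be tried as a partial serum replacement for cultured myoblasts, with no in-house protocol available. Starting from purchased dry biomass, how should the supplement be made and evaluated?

I'd start with a clarified water extract of Chlorella vulgaris and aim to halve the serum, using C2C12 cells for the first screen.

- Before disruption, wash the powder twice at 10% w/v in isotonic serum-free medium, pelleting gently. Residues, possibly growth-medium salts, can make the lysate toxic at low doses and won't filter out later. Washing may also remove nutrients, so test an unwashed batch alongside.
- Suspend the pellet in culture-grade water at 50 mg of starting powder per mL. Bead-beat or sonicate with cooling until microscopy shows mostly broken cells.
- Spin at 10,000 to 15,000 g for 20 minutes, adjust to pH 7.4, and filter at 0.45 then 0.22 µm. Measure protein, check sterility and freeze single-use aliquots at −80 °C.
- Heat a portion at 95 °C for 10 minutes, then clarify and filter again. Test it at matching volumes, since heating may improve tolerance.
- Seed about 2,000 cells per well in 96-well plates. After attachment, switch to 2.5 or 5% FBS with 0, 10, 30, 100 or 300 µg/mL extract protein. Include 10% FBS as the benchmark and check osmolality at the top dose.
- Count stained nuclei at the start and at 72 hours, because algal pigments and reductants distort MTT and similar assays.

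Success means beating the matching low-serum control and approaching the benchmark with three independent preparations. Carry the best condition through three to five passages, since serum carryover flatters short tests, then confirm differentiation in 2% horse serum by myosin heavy chain staining.

If attachment suffers, coat with gelatin. If the extract is harmless but ineffective, try an enzymatic hydrolysate or add FGF2 and insulin, with matching controls.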